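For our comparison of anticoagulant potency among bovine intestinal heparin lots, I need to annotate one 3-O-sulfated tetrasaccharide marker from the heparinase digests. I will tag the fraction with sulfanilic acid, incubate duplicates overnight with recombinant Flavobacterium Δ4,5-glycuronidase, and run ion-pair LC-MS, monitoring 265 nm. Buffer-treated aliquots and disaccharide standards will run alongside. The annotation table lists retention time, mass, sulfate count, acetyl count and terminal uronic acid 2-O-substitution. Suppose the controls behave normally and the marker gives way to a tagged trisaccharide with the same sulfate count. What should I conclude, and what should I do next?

The glycuronidase removes the unsaturated uronic acid that heparinase leaves at the nonreducing end, and a 2-O-sulfate on that residue blocks it. Removing an unsulfated residue should lower the neutral mass by about 158 Da, whereas losing a sulfate as well would make the difference 238 Da. Even at three charges, those products lie about 27 m/z units apart, so I could hardly confuse them.

An overnight incubation could give a trace of 2-O-sulfatase time to open up a blocked substrate. That is unlikely with recombinant enzyme, however, and the product would have one fewer sulfate, which mine does not. Sulfate loss in the ion source is a general risk, but to mislead me here it would have to conceal one sulfate on the parent completely while sparing the product, and the enzyme would also have to cleave a normally resistant residue. With the standards behaving normally, that combination seems remote.

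The tag should not confuse the reading either. It sits at the reducing end, three residues from the sugar removed, and contributes the same sulfonate to both species. Cleavage destroys the 232 nm chromophore, but the tag keeps the product visible at 265 nm. Survival of the marker in buffer argues against spontaneous breakdown, and seeing the expected trisaccharide excludes simple sample loss.

I can conclude with good confidence that the marker's terminal unsaturated uronic acid lacks a 2-O-sulfate and that all its sulfates lie on the other three residues. This does not independently locate the 3-O-sulfate or reveal whether the terminal residue was originally glucuronic or iduronic acid, but my table requires neither. I will enter it as unsubstituted at the 2-position, alongside the parent's retention time, mass, and sulfate and acetyl counts, and proceed with the lot comparison.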